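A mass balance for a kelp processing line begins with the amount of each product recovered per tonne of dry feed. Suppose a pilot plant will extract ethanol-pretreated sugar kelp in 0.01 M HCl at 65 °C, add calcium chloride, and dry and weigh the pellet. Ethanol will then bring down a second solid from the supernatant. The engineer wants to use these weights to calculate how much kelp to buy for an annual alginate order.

Analyse the solids before sizing the purchase. Such pellets measure roughly 5% mannuronic acid or less, below their fucose, so their weight probably exaggerates alginate output. Some alginate also reaches the ethanol precipitate.

Precipitate in triplicate and wash half of each pellet. Measure pellet dry mass and ash, plus fucose, mannuronic acid and guluronic acid in pellets and supernatants, hydrolysing a known alginate alongside for recovery.

If washed pellets remain alginate-poor or alginate stays dissolved, first try basing the purchase on dry mass × recovery-corrected uronic acid fraction × 0.907, summed over both precipitates.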